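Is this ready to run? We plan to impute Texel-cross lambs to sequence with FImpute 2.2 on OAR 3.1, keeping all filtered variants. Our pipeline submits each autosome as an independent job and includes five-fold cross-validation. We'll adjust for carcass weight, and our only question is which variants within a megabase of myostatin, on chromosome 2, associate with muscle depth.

Submitting everything means including places where a few measurements must predict a mass of detail, and inference can collapse there. In sheep, stretches with abundant sequence variants and scant array markers impute badly, probably because haplotypes can't be told apart. One, at 70–74 Mb on chromosome 10, can make FImpute abandon that chromosome. A genome-wide scan would need such regions located first, then excluded or flagged.

To affect an answer, though, the trouble has to reach the genotypes being analysed. Your jobs are independent, and you will read only an interval in the middle of chromosome 2, away from the known problem regions. Chromosome 10 could well crash without changing a single call near myostatin. Run the pipeline as written, with its usual validation and no regions trimmed.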